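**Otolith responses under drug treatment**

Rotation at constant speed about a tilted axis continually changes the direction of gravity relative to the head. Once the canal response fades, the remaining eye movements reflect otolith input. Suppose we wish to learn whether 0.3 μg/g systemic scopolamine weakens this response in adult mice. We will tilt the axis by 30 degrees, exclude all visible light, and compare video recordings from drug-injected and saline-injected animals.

These recordings need a small pupil throughout. Pilocarpine drops normally provide one, but practical experience, so far unconfirmed, suggests that they fall short after scopolamine. Adding topical brimonidine 0.2%/timolol 0.5% permits tracking in darkness at this dose.

Pilot the usual pilocarpine plus just enough of this mixture to cover the eye, following pupil size, frame loss, alertness and temperature for a full session. Its influence on the reflex is uncertain, so compare saline animals with and without it on different days. Once the regimen tracks well without depressing responses, alertness or temperature, use it identically in both groups.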